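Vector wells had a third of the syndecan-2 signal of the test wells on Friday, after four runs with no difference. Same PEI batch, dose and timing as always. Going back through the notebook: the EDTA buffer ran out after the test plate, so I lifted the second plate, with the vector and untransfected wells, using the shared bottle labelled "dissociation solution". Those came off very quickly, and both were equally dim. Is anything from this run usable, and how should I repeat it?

The shared bottle was almost certainly trypsin or a similar protease, which cleaves the syndecan-2 ectodomain. That fits the rapid detachment, and the equally dim untransfected cells argue against PEI. Ask its owner what it contains.

Exclude Friday's comparison between plates and record why. Comparisons within the EDTA-lifted plate are still usable, and your four earlier runs showing no difference stand.

For the repeat, make enough 2 to 5 mM EDTA in calcium- and magnesium-free PBS for everything, put test, vector and untransfected wells on each plate, and lift them all for the same time. Lift one spare untransfected well with the shared solution too. If it drops to about a third of its EDTA neighbour, you have reproduced Friday's result.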